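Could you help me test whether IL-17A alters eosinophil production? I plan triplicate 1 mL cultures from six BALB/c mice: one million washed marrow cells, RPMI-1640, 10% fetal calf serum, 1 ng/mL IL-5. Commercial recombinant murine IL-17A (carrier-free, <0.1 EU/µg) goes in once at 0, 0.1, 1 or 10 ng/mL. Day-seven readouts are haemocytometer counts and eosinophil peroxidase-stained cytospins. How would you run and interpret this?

This kind of IL-5 liquid culture was developed for unfractionated mouse marrow. It relies on committed precursors that already respond to IL-5, on most neutrophils dying away over the week, and on eosinophils having a distinguishable peroxidase. Fresh BALB/c marrow meets all three requirements. Use the cyanide-resistant version of the stain so that residual myeloperoxidase is not counted.

Endotoxin in a recombinant cytokine deserves a quick calculation, because marrow cells respond to it. Your top dose adds 0.01 µg of protein per mL, hence less than 0.001 EU/mL, or roughly 0.1 pg/mL. Appreciable effects would generally need around a hundred times that or more, and your serum probably contributes more to every well. It is not a credible explanation for an IL-17A effect here.

IL-17A could also change the numbers of other myeloid cells, moving the eosinophil percentage without changing production. Your two readouts already handle that: multiply the total cell count by the peroxidase-positive fraction to obtain eosinophils per culture.

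I would run it as planned. Split each mouse's marrow across all four doses, take a day-zero count and cytospin, and dilute the carrier-free cytokine in serum-containing medium to limit adsorption. Add it at seeding and leave the cultures for seven days at 37 °C in 5% CO₂. Resuspend consistently, record the recovered volume, and score about 300 cells per cytospin. The IL-5 controls should contain clearly more eosinophils than you seeded. Then compare doses within each mouse. A dose-related fall in absolute eosinophil numbers means IL-17A suppresses net IL-5-driven production, a rise means it enhances production, and a flat response means no detectable effect of a single addition over this range. That conclusion applies to whole marrow, with the responding cell type left for a follow-up.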